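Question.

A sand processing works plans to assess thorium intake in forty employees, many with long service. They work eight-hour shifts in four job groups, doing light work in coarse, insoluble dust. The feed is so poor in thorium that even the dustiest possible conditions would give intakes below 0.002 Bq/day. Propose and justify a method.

Model answer. Estimating personal intake from a group's air invites error, because the sampler and the average may not represent what anyone inhales. This is probably part of why bioassay can imply severalfold higher intakes in heavily exposed mineral sands workers.

A bodily check needs a measurable signal, however. Years at 1 Bq/day give about 0.2 mBq/day in urine, so this ceiling gives 0.0004 mBq/day, below detection. Lung burdens would also be undetectable, and doses are low.

Air sampling alone is therefore appropriate. Use a head validated for the particle size, correct for self-absorption, and take arithmetic group means. Multiply by hours and 1.2 m³/h, then divide chain alpha activity by six to obtain thorium-232.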